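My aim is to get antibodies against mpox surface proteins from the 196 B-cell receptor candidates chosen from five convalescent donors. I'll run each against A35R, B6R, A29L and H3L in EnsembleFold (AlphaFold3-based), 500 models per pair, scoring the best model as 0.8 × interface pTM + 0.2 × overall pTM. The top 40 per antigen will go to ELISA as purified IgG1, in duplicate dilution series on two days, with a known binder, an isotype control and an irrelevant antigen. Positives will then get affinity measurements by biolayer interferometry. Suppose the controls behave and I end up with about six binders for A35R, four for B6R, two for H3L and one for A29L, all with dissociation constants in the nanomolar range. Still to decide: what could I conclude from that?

I start by asking what the evidence rests on. The predictions only decide what gets tested, and taking the best of 500 models can reward a confidently wrong pose. That could waste ELISA wells or miss good antibodies, but it cannot make a purified IgG bind. Repeatable titrations, clean controls and interferometry would be good evidence of binding whatever the models' quality.

Could avidity flatter the affinities? IgG is bivalent, A35R forms dimers and A29L oligomerizes, so apparent constants could be tighter than the single-site values by tenfold or more. That would affect the ranking of leads, but not whether they are specific binders. I would use Fabs against sparsely immobilized antigen before quoting intrinsic affinities.

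Then I wonder how much credit the ranking deserves. Thirteen hits in 160 tested pairs is about 8%, but these candidates came from convalescent donors, and I would not know the rate among those left untested. Forty of 196 is about a fifth of the pool, so random picking would yield six A35R binders if the pool held roughly 30. Whether it does is unknown. This leaves any claim of enrichment open, although my aim of getting antibodies does not depend on it. Likewise, six versus one is too small and too filtered a comparison to establish immunodominance.

I could conclude that I had obtained about 13 human antibodies, assuming distinct clones, that specifically bind the recombinant proteins with nanomolar apparent affinity and cover all four targets. That meets the aim, with A35R and B6R representing the enveloped virion and H3L and A29L the mature virion. It would not yet show neutralization, protection or correct predicted epitopes. I would next test recognition of native antigen, bin the epitopes, and assay neutralization of the matching virion form with and without complement. Only if I wanted to claim that EnsembleFold improved the yield would I also need a randomly chosen or low-ranked comparison set.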